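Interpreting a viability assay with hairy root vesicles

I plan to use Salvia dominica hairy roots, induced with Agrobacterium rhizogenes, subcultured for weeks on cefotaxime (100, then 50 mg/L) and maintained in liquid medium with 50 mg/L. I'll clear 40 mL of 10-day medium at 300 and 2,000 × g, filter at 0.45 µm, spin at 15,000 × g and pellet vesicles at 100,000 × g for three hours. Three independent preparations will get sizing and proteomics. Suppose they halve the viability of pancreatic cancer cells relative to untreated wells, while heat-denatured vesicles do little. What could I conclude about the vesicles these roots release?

The first question is whose vesicles reach the pellet. Cefotaxime at these modest doses can suppress Agrobacterium without eliminating it. The early spins and filter would remove nearly all bacteria, but their outer membrane vesicles would pass through and sediment with the plant ones. To explain the effect, however, survivors would probably have to supply an appreciable share of the material. After weeks of subculture, a substantial population in sugar-rich medium should show as cloudiness within ten days, whereas a trace population would contribute little beside the root mass. Searching the proteomics against both plant and Agrobacterium sequences will check this directly.

Dissolved compounds mostly leave with the supernatant. If roughly 50 µL of medium remained and were ultimately diluted a hundredfold, cefotaxime would be at most 0.5 mg/L, far too little to halve viability. Salts and sugar would be similarly diluted. The heated sample also contains these leftovers, so its inactivity argues against them, and against heat-stable lipopolysaccharide or a simple effect of the resuspension buffer.

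The pellet itself is a selected fraction. Larger vesicles are lost at the filter and the 15,000 × g spin, while some protein complexes sediment with the small ones. Heating damages both vesicles and proteins, and could also strand vesicle-bound metabolites in aggregates, so it cannot identify the active molecule. A potent co-sedimenting protein remains possible, although nothing here particularly points to one.

Provided sizing and proteomics show predominantly plant vesicles, the reasonable conclusion is that these roots release a small-vesicle fraction with reproducible, heat-sensitive activity that halves the viability of these cells at the tested dose. The vesicles are the likeliest carriers, and activity tracking them through a density gradient would strengthen that assignment. The result does not yet distinguish killing from slowed growth or metabolism, or show selectivity for cancer cells.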